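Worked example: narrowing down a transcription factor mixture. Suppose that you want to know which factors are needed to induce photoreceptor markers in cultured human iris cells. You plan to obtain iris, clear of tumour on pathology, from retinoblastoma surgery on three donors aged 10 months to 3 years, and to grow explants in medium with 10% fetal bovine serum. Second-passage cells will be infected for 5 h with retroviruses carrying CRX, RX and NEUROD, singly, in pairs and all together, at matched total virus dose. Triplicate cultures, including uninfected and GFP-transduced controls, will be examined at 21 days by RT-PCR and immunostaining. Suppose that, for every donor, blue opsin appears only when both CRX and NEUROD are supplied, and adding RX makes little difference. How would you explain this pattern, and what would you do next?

Neither factor works alone or with RX, so CRX and NEUROD must each supply something the other lacks. This fits their known roles: CRX binds photoreceptor gene promoters, including those of opsins, while NEUROD promotes neuronal and photoreceptor differentiation. RX acts mainly earlier, in retinal progenitors, and could reasonably be bypassed.

Could the opsin come from stray retinoblastoma cells, which have cone-like features? The tissue was clear on pathology, and the uninfected and GFP controls from the same explants are negative. Hidden tumour would have to occur in all three donors and respond only to this pair, which is very unlikely. Matching the total dose also rules out simply having added more virus.

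Among the factors tested, CRX plus NEUROD is therefore the minimal combination for inducing blue opsin, and RX need not be supplied. Take that pair forward, count the opsin-positive cells, examine other markers such as recoverin, cone arrestin and rhodopsin, and record responses to light to learn how far the cells have become functional photoreceptors.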